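Seeing liver cells stain for the enzyme that activates carbon tetrachloride, you might hastily conclude that a dose must injure them. Mice lacking endothelial Wnt secretion retain some such cells, yet can show no detectable damage, possibly because activation is too weak. A component can be detectable even when the process it serves fails.

**Exercise**

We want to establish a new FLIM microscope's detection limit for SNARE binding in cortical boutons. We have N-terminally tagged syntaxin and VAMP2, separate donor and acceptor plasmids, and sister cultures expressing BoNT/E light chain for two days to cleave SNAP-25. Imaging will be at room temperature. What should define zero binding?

**Solution**

Choosing the silenced cultures would equate loss of function with loss of signal. But proximity can persist without fusion, just as staining persists without injury. Real binding would be counted as noise, making the microscope seem less sensitive than it is.

Cleavage nearly removes post-fusion complexes and shaft FRET, yet silenced boutons remain hotspots. The uncut pair stays about 16% bound, probably as binary complexes promoted by the active zone.

Define zero with donor-only boutons, collected at similar photon counts and fitted identically. Add a syntaxin/syntaxin pair, which should show negligible binding, to check crowding. Treat silenced boutons as a weak positive sample, expected at or somewhat above the untreated bouton-minus-shaft difference.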